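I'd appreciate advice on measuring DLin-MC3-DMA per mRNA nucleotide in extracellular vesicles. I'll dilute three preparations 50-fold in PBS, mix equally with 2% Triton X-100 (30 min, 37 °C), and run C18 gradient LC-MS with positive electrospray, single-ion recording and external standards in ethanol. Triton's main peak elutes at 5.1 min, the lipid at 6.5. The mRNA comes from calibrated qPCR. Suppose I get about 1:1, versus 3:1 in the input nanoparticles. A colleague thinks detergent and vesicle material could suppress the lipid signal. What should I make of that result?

For a true 3:1 ratio to read as 1:1, about two-thirds of the lipid signal would have to disappear. Triton is the obvious candidate, since it is present at 1%, competes for charge in electrospray and is absent from the ethanol standards. Single-ion recording does not prevent this. Suppression requires co-elution, however, and the main Triton peak passes 1.4 minutes before the lipid. Its oligomers may tail, but a threefold effect on a readily protonated amine is unlikely at that separation. Vesicle phospholipids could elute closer, but they have been diluted 100-fold, and the PBS salts leave near the solvent front. Modest suppression is more plausible than a threefold loss.

The PBS dilution and tube walls could also remove this very hydrophobic lipid. It remains within particles during dilution, though, and is then held in detergent far above the critical micelle concentration, particularly effectively if Triton is added to the same tube. Thirty minutes at 37 °C near neutral pH should cause negligible ester hydrolysis.

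The result is best read as real: the vesicle preparations contain roughly one DLin-MC3-DMA per mRNA nucleotide, about a third of the input proportion, provided qPCR copies were multiplied by the full transcript length. This is a bulk average and does not by itself demonstrate one-to-one complexes. Spiking a known amount of lipid into a vesicle lysate would answer the colleague directly, since recovery would have to be near 33% for suppression to explain the whole difference, and it should be much higher.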